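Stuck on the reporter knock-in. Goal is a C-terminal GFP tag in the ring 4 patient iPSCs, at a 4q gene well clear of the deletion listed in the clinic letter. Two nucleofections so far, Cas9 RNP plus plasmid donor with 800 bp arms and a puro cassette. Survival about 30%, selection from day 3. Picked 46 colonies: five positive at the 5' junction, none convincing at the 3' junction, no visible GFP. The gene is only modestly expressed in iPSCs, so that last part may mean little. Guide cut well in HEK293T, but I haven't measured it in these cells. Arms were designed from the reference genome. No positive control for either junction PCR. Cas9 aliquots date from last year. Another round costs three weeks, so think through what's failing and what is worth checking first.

My best bet is that the 3' PCR is failing and I may already have a tagged clone. Five 5' positives suggest that Cas9 cut and HDR occurred, provided the genomic primer lies outside the arm. I'll keep and freeze those five, and spend a few days testing before another nucleofection.

First I'll check primer positions and sequence the 5' products, running parental DNA spiked with donor plasmid to exclude a PCR artefact. At the 3' end, I'll test the outer primer in a wild-type amplicon and the cassette primer on the donor, each with a suitable partner. Then I'll try two new junction pairs with an annealing gradient and 3 to 5% DMSO, since puro and PGK sequences are GC-rich. A synthetic junction fragment would give me a positive control.

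Next likeliest is one-sided integration or incorporation of the whole plasmid. Long-range PCR with both primers outside the arms, plus a backbone PCR, should distinguish these from a clean insertion. The short wild-type allele will amplify preferentially, so a missing large band isn't decisive. I'll also sequence the parental guide site and arms, as patient variants could reduce cutting or HDR and call for a corrected guide or donor.

If the 5' bands are false, poor cutting with random integration becomes the favourite. I'd nucleofect RNP alone, comparing old and fresh Cas9, and run ICE or TIDE at 72 hours. Below roughly 20% indels with fresh enzyme, I'd check delivery and try two other guides near the stop codon. Before repeating, I'd also confirm that the donor disrupts the guide site, removes the stop and keeps GFP in frame. Survival and selection timing are reasonable as they are.

For expression, RT-PCR across the fusion and an anti-GFP western will tell me more than the microscope. Any keeper needs a karyotype and SNP array at the passage I use, because cloning can select for ring loss or rearrangement, and the clinic letter won't reflect changes in culture. Even a ring seen in every metaphase could have lost my gene, so I'll confirm two copies before calling a clone with no wild-type band homozygous.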